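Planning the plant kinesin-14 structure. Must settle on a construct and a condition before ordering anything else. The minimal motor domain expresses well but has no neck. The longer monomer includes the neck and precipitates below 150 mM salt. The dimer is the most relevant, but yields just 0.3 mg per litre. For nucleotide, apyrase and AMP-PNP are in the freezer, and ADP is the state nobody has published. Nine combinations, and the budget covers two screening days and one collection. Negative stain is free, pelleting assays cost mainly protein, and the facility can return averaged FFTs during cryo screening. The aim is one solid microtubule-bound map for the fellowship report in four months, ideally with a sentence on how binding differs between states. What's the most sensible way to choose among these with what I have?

I'd make the minimal motor domain with AMP-PNP your default and use apyrase as the comparison. That pairing is plentiful, should bind tightly, and gives the best chance of a map in four months. ADP is usually the weak-binding state, so it is a poor bet for your only collection.

Spend the first few weeks pelleting the minimal domain in all three states, using 2 µM polymerised tubulin, roughly 0.5 to 20 µM motor, and 2 mM nucleotide or apyrase treatment. Include controls without microtubules. Three repeats will give you the sentence on binding differences without a second map.

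Meanwhile, make one two-litre dimer prep, since 0.6 mg is enough for a small binding test and dozens of grids. Promote it only if it stays soluble and decorates evenly without bundling in negative stain. I'd drop the longer monomer, as the salt it needs will probably weaken binding.

On the first screening day, try the minimal domain at 20 to 40 µM in both strong states, plus the dimer if it passed. Rank them by the 80 Å layer line relative to 40 Å, ice quality and usable microtubules per image. Use the second day to optimise the winner, and save those exact grids for collection. Aim to collect by week eight, accepting that a minimal domain map will show the interface but not the neck swing.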